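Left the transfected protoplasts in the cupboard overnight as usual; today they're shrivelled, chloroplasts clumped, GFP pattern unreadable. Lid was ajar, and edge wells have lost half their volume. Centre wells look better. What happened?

They almost certainly dried down. Losing half the volume doubles the osmotic strength, which shrinks the cells and crowds the chloroplasts together, and the healthier centre wells fit that. I'd repeat the transfection, since topping up won't give you trustworthy localisation.

1. Close the lid, seal it with Parafilm and put the plate in a box with wet paper towel.
2. Use the inner wells and fill the outer ones with sterile water.
3. Use about 1 ml per well in a six-well plate, or 0.5 ml in a twelve-well, at 22 to 23 °C.

Round cells in the centre wells are worth imaging as a preview. If the next batch shrivels without losing volume, remake the incubation buffer and wash the PEG out more thoroughly.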